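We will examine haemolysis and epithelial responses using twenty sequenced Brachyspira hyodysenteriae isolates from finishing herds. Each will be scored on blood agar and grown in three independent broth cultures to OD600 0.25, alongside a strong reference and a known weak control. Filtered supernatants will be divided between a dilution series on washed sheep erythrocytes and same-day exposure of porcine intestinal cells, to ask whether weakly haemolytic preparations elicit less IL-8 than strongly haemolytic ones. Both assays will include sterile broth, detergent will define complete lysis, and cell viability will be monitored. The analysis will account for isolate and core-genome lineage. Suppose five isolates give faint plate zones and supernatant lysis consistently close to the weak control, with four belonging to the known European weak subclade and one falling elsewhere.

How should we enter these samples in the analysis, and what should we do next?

The five isolates are weak by two different readouts, and the supernatant result holds across independent cultures. Poor growth is an unlikely explanation because harvest density is matched, and small differences around OD600 0.25 would hardly produce a severalfold shift along a dilution series. Insensitive erythrocytes or general loss of activity during filtration would also affect the strong reference. Most usefully, the cells receive the same preparation on the same day, so the measured lysis describes what they actually encounter.

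The isolate outside the European subclade gives little reason for suspicion. Reduced haemolysis could plausibly arise through several genetic routes, and sequencing should already have exposed a different Brachyspira species. Excluding or relabelling it would discard the one observation that begins to separate weak haemolysis from membership of that subclade. Its mechanism need not be known to answer the present question.

The main limit is precision. If the other fifteen are strong, the standard error of the group difference is about half the between-isolate standard deviation, so only differences of around one and a half standard deviations will be detected reliably. Relatedness among four of the five weakens this further, and triplicate cultures do not add independent isolates. A null result would therefore be inconclusive, while a positive one would be an association, since supernatants contain other inflammatory material. Strong preparations might also depress IL-8 by killing cells, but the planned viability readings should reveal that.

Enter all five as weakly haemolytic, retaining their quantitative lysis values, with cultures nested within isolate and each isolate assigned its own core-genome lineage. Then proceed with the IL-8 comparison as designed.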